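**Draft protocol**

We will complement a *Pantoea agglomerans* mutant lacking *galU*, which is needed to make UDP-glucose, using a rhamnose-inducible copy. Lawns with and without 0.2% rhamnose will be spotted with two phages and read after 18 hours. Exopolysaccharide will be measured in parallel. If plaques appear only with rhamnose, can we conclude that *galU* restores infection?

**Comments**

Your negative control removes the trigger along with the thing triggered. Such comparisons assign everything the trigger does to its intended target. Similarly, untagged delivery particles can give light in an assay for tagged protein, and a buffer blank misses this because it contains no particles.

Here, any effect of rhamnose would be read as complementation, so the conclusion would be premature. An inducing sugar can rescue a metabolic mutant unaided, as arabinose does for some phages in an *Erwinia pgm* mutant. That happens without an obvious pathway or measurable polysaccharide recovery, so your chemistry cannot exclude it. Whether rhamnose does likewise needs checking.

1. Add the empty-vector mutant and the wild type, each with and without 0.2% rhamnose.
2. Titer both phages, dividing each titer by the wild-type titer on the same medium.
3. Read the empty-vector mutant on rhamnose first, and credit *galU* only with sensitivity beyond it.
4. If rhamnose alone rescues fully, repeat with a non-sugar inducer.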